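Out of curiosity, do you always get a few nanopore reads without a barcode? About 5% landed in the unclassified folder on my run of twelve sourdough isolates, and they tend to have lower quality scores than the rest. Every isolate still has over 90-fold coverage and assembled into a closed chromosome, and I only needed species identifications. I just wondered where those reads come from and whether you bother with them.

Yes, practically every barcoded run has some, and 5% is at the good end of normal. With closed chromosomes and over 90-fold coverage, I wouldn't bother with them, as they won't change your species identifications.

They come from a few ordinary sources:

- Many have a barcode that was read too noisily to match confidently, which fits the lower quality scores you noticed. Barcodes sit at the ends of reads, where basecalling tends to be least reliable.
- Some have an incomplete barcode because the start of the molecule was missed or the read was cut short.
- A few molecules never received a barcode during library preparation, or carry conflicting ones because two fragments were joined.

The software leaves doubtful reads unassigned on purpose, since losing a little data is better than putting it in the wrong isolate's folder. Most of that folder is simply DNA from your twelve isolates, plus the lambda control DNA if you added it.

Rescuing reads is mainly worthwhile when an irreplaceable sample falls just short of the coverage you need. You can then basecall the raw data again with the super accuracy model and repeat the demultiplexing, which is safer than loosening the barcode thresholds.

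On a future run, I'd only investigate if the unclassified share climbed above roughly 20%, especially if those reads were of good quality. The first things to check would be whether the right kit was selected, whether barcodes were required at both ends, and whether they were trimmed before demultiplexing. For this run, just archive the folder with the rest of the data and use your identifications.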